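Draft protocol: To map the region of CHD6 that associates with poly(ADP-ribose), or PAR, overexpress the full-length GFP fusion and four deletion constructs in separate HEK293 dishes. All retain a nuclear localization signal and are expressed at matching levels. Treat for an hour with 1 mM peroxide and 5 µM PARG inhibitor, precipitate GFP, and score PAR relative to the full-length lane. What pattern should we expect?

Comments: Unequal expression commonly confuses mapping, but these constructs are matched. What remains unmatched is the ligand, which each dish makes for itself under the influence of a different bait. Where a bait affects ligand production, a deletion can change both supply and binding, and one band cannot separate them.

Expect a weak or blank full-length reference. The deletions are unpredictable. One that no longer lowers PAR could look like an improved binder, while one that still does could look as though it had lost the binding site. You might map the wrong region.

Full-length CHD6 in excess strongly suppresses peroxide-induced PAR, even under PARG inhibition, so revise as follows.

1. Blot total PAR for every construct and GFP alone, with inhibitor, with and without peroxide. If induction collapses for any, move the whole series to the steps below.
2. Lyse untreated transfectants with protease, PARP and PARG inhibitors, including GFP and GFP-CHD4 controls.
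3. Load streptavidin-agarose with 50 µL of 10 µM biotin-PAR, or with free biotin, for 30 minutes at 4°C. Quench with 80 µM biotin and wash twice.
4. Rotate 2 mg of each extract with 5 µL of beads for two hours at 4°C, then wash up to five times.
5. Elute in hot SDS buffer, blot for GFP, and compare each construct's recovery with its input.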